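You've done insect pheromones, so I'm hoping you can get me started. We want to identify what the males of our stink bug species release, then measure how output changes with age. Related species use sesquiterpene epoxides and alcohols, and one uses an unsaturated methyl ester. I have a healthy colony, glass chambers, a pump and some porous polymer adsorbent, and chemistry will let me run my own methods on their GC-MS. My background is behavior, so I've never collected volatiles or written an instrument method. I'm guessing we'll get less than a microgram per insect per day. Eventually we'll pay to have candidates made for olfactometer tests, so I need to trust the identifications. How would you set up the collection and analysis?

I'd draw charcoal-filtered, humidified air at 0.5 L/min over 5 to 10 virgin males with food, onto 50 mg of solvent-washed adsorbent for 24 hours. Run female and food-only controls. Elute with 0.5 mL hexane, add an internal standard and concentrate gently.

Inject 1 µL splitless on a 5% phenyl column, ramping from 40 to 280 °C at 10 °C/min and scanning m/z 40 to 400. Use a deactivated, wool-free liner at 200 °C, since epoxides rearrange and alcohols dehydrate. Check male-specific peaks with a cooler inlet, ideally on-column. A broad hump just before one may mean breakdown in the column itself, so see whether it disappears when you hold the oven cooler until that compound elutes.

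Library matches are only leads. Before commissioning synthesis, get retention indices on two phases, accurate mass and, for new compounds, NMR on pooled material. Confirm by coinjection, including chiral GC.

For age effects, follow ten individual males from adult emergence, collecting at consistent times.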